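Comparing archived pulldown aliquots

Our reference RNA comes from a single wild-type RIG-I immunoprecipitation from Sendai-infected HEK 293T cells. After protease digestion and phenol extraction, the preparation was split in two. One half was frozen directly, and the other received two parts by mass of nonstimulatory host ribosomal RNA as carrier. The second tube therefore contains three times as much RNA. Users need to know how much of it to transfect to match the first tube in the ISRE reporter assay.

1. Expect one-third of the activity per nanogram. This arithmetic fails for hydrolysis-deficient RIG-I pulled down from cells, where host RNA apparently occupies the protein in place of viral RNA and activity drops to about background. Here, wild type did the capturing, and the host RNA arrived after the protein was gone. Both tubes hold the same ligands.
2. Use three times the mass from the carrier tube. For example, 240 ng should match 80 ng of the neat preparation, because each supplies 80 ng of captured RNA.
3. Bring all wells to the same total RNA mass with carrier, and use equal amounts of transfection reagent. Delivery depends on the ratio of reagent to RNA.
4. Subtract the signal from carrier-only wells, which measures the background from transfection itself.
5. Run a short dilution series from each tube, since saturated wells can hide differences. When plotted against captured RNA mass, the curves should overlap. If they do, use the tubes interchangeably with the threefold correction.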